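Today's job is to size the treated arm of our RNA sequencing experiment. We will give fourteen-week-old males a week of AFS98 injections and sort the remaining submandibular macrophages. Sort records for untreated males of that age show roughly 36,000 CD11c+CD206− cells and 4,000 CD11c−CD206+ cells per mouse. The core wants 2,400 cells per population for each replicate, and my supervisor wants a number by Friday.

The obvious move is to take the overall drop in macrophages and apply it to both populations, since both need CSF1R to develop. But that drop mostly describes the plentiful CD11c+ cells, and established cells may differ in how urgently they need the receptor. Some labs see CD206+ cells largely persist, others lose most of them, and the reason has not been tested.

I will therefore calculate each population separately, starting pessimistically. A safety factor of 1.5 makes my target 3,600 cells. Assuming a retention of 0.05 leaves 1,800 CD11c+ and 200 CD206+ cells per mouse, requiring two and eighteen mice. If CD206+ retention were instead 0.8, I would get 3,200 of them, CD11c+ cells would become limiting, and two mice would do.

That ninefold gap is too large to guess across. On Friday I will propose eighteen per replicate provisionally, plus a few treated and isotype males on our exact schedule. Their absolute subset counts per gland, checked against IBA1 and CD163 staining, will set the final order.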